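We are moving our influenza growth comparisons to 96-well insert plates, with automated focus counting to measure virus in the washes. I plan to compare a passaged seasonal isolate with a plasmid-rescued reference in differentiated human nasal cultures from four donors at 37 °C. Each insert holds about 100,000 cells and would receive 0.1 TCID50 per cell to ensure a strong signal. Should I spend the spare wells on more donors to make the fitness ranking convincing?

The distance between two multicycle growth curves can depend on the starting dose. In nasal cultures at 37 °C, a passaged isolate can plateau below a rescued virus at 0.1 and 0.01, yet track it at 0.001. Automated counting will record that gap faithfully, and adding donors at 0.1 cannot reveal its dependence on dose.

For each donor and virus, give three inserts 100 TCID50, three 1,000 and three 10,000. That takes 72 wells. Make the 100 TCID50 group, which is MOI 0.001, your main comparison, and superimpose each virus's curves within each donor to see whether the larger inocula flatten them.

What would hold the isolate back only at those larger inocula? My best guess is defective interfering particles carried in its stock, although this plate cannot distinguish them from other stock material or a genetic effect. If you see that pattern, compare your stock with an independently prepared, sequence-matched one, in triplicate at 0.001 and the affected dose, before blaming strain or stock. Keep your four donors and spend the spare wells on the two lower doses.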